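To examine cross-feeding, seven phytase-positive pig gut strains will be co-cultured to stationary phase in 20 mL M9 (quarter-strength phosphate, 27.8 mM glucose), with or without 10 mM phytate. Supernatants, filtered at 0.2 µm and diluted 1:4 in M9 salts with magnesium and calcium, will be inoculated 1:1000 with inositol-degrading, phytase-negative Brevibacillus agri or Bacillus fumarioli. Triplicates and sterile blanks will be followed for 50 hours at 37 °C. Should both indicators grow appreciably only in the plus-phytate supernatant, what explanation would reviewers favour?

Your assay borrows from spent-medium experiments with simple substrates, which assume that the first culture exhausts its sugar and that the additive changes little else. Phytate is less innocent, because at 10 mM it exceeds the magnesium and calcium in M9 and binds trace metals. If it stalled the producers, leftover glucose could feed both indicators. A fifth left unused would give roughly 1 mM after dilution, enough for visible growth. However, phytase producers commonly grow with millimolar phytate, hydrolysis weakens its chelation, and a seven-strain culture taken to stationary phase will probably consume the glucose. I would worry mainly if the plus-phytate culture finished much thinner.

Phytate also adds buffering and phosphorus, so the control could conceivably fail through acidity or phosphate shortage. But quarter-strength M9 still contains roughly 16 mM phosphate, and dilution into fresh salts restores buffering, nitrogen and phosphate in both arms. That leaves available carbon as the likely difference, and your phytase-negative indicators should get little from intact phytate.

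Reviewers would most likely favour cross-feeding, in which the community dephosphorylates phytate and releases myo-inositol, or lower inositol phosphates that the indicators can finish hydrolysing. Complete conversion would supply about 2 to 2.5 mM inositol after dilution, enough for appreciable growth. Growth alone doesn't identify the transferred compound, so measure inositol and residual glucose in the supernatants before naming it.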